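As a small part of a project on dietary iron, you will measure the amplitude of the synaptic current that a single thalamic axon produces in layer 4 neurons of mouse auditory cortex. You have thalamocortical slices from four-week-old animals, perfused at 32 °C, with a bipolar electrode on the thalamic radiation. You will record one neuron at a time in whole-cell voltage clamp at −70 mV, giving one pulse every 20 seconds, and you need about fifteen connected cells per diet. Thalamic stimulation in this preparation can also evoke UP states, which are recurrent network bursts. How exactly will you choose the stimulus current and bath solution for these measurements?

I want one axon's contribution, so the current has to be set by the response. A fixed current would be a poor match between diets, because iron can affect myelination and excitability, and the same pulse might recruit different numbers of fibres. Finding each cell's threshold removes most of that difference. An abrupt step from failures to a response that holds its size over a small further increase is my best evidence for a single fibre.

Would UP states spoil this? They depend on recruiting enough cortical cells to sustain recurrent firing, which one or a few thalamic axons will rarely do. Even when a burst follows, the monosynaptic current comes within a few milliseconds, generally ahead of it, and twenty seconds allows ample recovery. A spontaneous burst would be obvious in the baseline.

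I could suppress the network with high calcium and magnesium, but that would alter release and axonal threshold in both groups. Any dietary difference in release probability might then be distorted without my controls revealing it. That is a poor trade against bursts I hardly expect. Blocking inhibition would actually encourage them, and is unnecessary because disynaptic inhibition arrives later and is seldom recruited at this strength. NMDA receptors add little to the early peak at −70 mV.

Both groups could also share the occasional pair of axons with indistinguishable thresholds, or an antidromically driven corticothalamic collateral. The plateau makes the first less likely, and a short, steady latency favours thalamic fibres over the generally slower corticothalamic ones. These are ordinary limits of the method, and changing the bath would cure neither.

I will use ordinary ACSF with 2 mM calcium and 1 mM magnesium, without blockers, for both diets. For each cell, I will raise the current until a short, fixed-latency, all-or-none EPSC appears on about half the trials, then measure successes just above that threshold, where their amplitude stays flat. I am confident that standard minimal stimulation suits this measurement.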